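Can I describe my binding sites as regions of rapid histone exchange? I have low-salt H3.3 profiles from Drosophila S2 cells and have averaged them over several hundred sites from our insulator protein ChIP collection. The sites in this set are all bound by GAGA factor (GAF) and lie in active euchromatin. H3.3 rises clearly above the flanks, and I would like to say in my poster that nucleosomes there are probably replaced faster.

Go ahead and say that the enrichment suggests faster replacement, on average, across these sites. H3.3 generally follows turnover along the fly genome. That reading can fail at certain H3K27me3 domain boundaries, notably those bound by dCTCF, where low-salt H3.3 peaks although metabolic labeling of new histones falls below the neighboring level. Your sites are GAF sites in euchromatin, and at GAF sites the two signals rise together. Show the average profile with both flanks, and state in the legend that turnover was inferred from H3.3.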